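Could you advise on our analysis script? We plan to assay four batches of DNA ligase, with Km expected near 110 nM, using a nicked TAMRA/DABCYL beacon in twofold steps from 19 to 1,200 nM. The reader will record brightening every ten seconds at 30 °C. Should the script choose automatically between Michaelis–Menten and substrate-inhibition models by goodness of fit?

Both models assume that each reporter molecule performs equally well however many others surround it. Molecules in close company can instead suppress one another's output. Microscopists meet this when they string together certain split fluorescent protein tags and gain hardly any light, probably because the repeats adhere to each other.

Your crowding would occur in solution, in the top wells, and need not have that mechanism. But if those wells under-report, the simple model should underestimate Km and Vmax, while the inhibition model will fit nicely and return a meaningless Ki. Goodness of fit cannot tell you which molecule caused the bend.

Beacon assays can impose their own upper limit on substrate. With one TAMRA/DABCYL design, the fluorescence rise is delayed beyond roughly 300 nM, although the sparse gel evidence points to no inhibition. Move your fitting series to 11, 22, 45, 75, 110, 150, 190 and 225 nM, keeping 300, 600 and 1,200 nM as diagnostics. Have the script display raw traces, flag lags or falling rates, and fit Michaelis–Menten safely below them, listing its exclusions. Enable the inhibition model only if a gel assay with quencher-free substrate also shows falling rates.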